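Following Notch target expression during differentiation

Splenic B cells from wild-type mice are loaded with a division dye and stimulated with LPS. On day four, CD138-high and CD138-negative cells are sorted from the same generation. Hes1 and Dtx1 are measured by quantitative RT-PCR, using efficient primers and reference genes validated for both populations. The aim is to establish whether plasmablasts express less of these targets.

Standard relative quantification applies. Extra controls are needed when Notch history is inferred from H2B-Venus, because differentiating B cells can be dim despite earlier signaling. This experiment measures endogenous transcripts, so reporter persistence plays no part.

For each sample, subtract the reference Ct from the target Ct. Subtract the CD138-negative result from the CD138-high result to obtain ΔΔCt, and calculate 2^(−ΔΔCt) for each mouse. Values consistently below one show lower expression in plasmablasts. As usual, remember that pathways besides Notch also regulate these genes.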